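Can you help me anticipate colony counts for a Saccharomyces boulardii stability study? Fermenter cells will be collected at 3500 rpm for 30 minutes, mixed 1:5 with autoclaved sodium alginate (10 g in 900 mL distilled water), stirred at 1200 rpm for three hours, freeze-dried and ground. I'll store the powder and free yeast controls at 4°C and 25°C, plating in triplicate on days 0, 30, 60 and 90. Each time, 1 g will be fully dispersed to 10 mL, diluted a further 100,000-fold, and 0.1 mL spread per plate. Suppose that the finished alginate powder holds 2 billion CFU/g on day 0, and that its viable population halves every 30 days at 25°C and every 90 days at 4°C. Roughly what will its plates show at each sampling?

Cells can be left in the centrifuge supernatant, damaged during stirring, or killed by drying and grinding. Three hours at 1200 rpm raises the question of shear, but small, thick-walled yeast tolerate ordinary stirring well. More decisively, the stated 2 billion CFU/g describes the finished powder, so all these losses are already included.

After storage, cells trapped together in alginate could yield too few colonies. However, no calcium cross-linking is used, sodium alginate dissolves, and the sample is fully dispersed, so little should be left behind.

Dispersing 1 g to 10 mL gives 200 million CFU/mL. A further 100,000-fold dilution gives 2,000 CFU/mL, and spreading 0.1 mL delivers 200 CFU. Each colony therefore represents 10 million CFU/g.

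On days 0, 30, 60 and 90, powder stored at 25°C should give roughly 200, 100, 50 and 25 colonies per plate. At 4°C, about 79% survives each 30 days, giving roughly 200, 159, 126 and 100. The dilution suits the whole series, although the last 25°C sample sits at the lower edge of the usual counting range, so also plating a tenfold less dilute sample then would give about 250.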